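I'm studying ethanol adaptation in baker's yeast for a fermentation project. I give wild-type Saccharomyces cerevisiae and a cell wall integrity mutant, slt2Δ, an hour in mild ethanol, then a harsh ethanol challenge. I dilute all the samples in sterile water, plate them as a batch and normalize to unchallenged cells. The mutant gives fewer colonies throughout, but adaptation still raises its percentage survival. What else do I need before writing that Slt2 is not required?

First find out whether the water is killing your mutant. A weakened wall makes hypoosmotic damage plausible, and those low counts could be a sign. Your percentage is true survival × d(challenged) / d(unchallenged), where d is the fraction surviving dilution. Ethanol injury or adaptation could change d and create an apparent benefit. Trehalose-deficient Candida albicans poses this risk even in phosphate-buffered saline, but your strain needs its own test.

1. Take both strains, with and without adaptation and challenge, and dilute them into water, growth medium and 1 M sorbitol.
2. Plate after 20 minutes, or your full batch time if longer. Divide each count by its growth medium counterpart, and look for losses that vary with strain or treatment.
3. If sorbitol gives good recovery throughout, rerun the experiment using it for every wash and dilution, and plate promptly.
4. Use marker-matched prototrophs and adjust the challenge for each strain so survival can move either way. Compare adapted and unadapted cells at that same dose.

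Write "not required" only if the benefit persists in this repeat.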